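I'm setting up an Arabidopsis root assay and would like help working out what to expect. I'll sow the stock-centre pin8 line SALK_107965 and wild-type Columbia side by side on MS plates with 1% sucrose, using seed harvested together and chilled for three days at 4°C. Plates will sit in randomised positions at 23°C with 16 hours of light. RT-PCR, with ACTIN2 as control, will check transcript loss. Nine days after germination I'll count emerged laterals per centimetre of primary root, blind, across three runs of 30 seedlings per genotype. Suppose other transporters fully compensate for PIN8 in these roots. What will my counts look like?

Lateral root density depends on auxin reaching the cells that initiate primordia and the tissues through which they emerge. If other transporters fully cover PIN8's contribution, initiation, emergence and primary root elongation should all proceed normally, leaving both parts of your ratio unchanged.

A SALK line can carry additional insertions or other mutations, so could its background separate the genotypes anyway? That would require a second lesion, retained in your stock, that happens to alter root branching or growth appreciably. Most do not, the line was made in Columbia, and nothing you describe points to one. It would be worth testing with a second allele or complementation if you found a reproducible difference, but it gives no reason to predict one. Your matched seed, shared plates and blind scoring also remove the more ordinary sources of a false difference.

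Individual seedlings will still vary considerably. As a rough guide, expect one to three emerged laterals per centimetre, with plates and runs shifting both genotypes together. Compare genotypes within runs, allowing for plate, and report the difference with its confidence interval to show how large an effect you can exclude. RT-PCR can show loss of the intact transcript, with ACTIN2 normal, even when compensation is complete.

Your pin8 counts should look like Columbia's, with broadly overlapping distributions, similar mean densities and no consistent difference across the three runs.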